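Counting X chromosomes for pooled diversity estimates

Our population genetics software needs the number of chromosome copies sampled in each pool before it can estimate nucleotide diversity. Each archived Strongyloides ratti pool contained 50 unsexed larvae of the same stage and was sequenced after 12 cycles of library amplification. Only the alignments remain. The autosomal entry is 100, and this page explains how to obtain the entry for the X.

1. Do not simply multiply 100 by the X:autosome depth ratio. PCR can under-sample this species' X, which is about two points AT-richer than its autosomes. Fifty XX females could appear to carry only about 70 copies, as though most were XO males.
2. Establish the all-female ratio, b, because it scales the entire answer. Prefer replicate female libraries made by the archived protocol, since they also capture mapping problems.
3. Failing that, model b. Cut uniquely mappable sequence into fragment-sized windows and average autosomal depth within narrow GC bins. Predict each X window from its bin, omitting bins with sparse autosomal data. Divide mean predicted X depth by mean autosomal depth.
4. Compute the observed ratio, R, on the same windows so that the two are comparable.
5. Calculate the male fraction, m = 2(1 − R/b), and enter 100 − 50m, rounded. This assumes equal DNA per larva. Counts well outside 50–100 mean calibration failed.
6. Test the model on known females when possible, because the bias is not seen consistently and GC correction is not proven to remove it.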